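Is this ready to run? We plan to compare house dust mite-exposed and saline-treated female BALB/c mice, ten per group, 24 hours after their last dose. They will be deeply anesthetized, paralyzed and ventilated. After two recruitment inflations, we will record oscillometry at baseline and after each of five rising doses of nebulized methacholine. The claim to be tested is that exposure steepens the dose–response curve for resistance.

Breathing efforts are the usual threat to these recordings, but your paralysis takes care of them.

What made me pause was the use of small perturbations from a preset state, which can mislead when they stand in for a system's behavior over its entire range. In this model, baseline compliance is down only about 3% by oscillometry but about 35% by full-range loops from degassed lungs, probably because those loops begin from a common air volume. Anyone claiming normal compliance from oscillometry would be in trouble.

Your claim, however, concerns how resistance rises with a constrictor. That is airway hyperresponsiveness, for which oscillometry during methacholine challenge is a standard, direct measurement. Full-range compliance doesn't measure it, so your readings are not standing in for any larger maneuver. Run the protocol as written and compare the resistance curves.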